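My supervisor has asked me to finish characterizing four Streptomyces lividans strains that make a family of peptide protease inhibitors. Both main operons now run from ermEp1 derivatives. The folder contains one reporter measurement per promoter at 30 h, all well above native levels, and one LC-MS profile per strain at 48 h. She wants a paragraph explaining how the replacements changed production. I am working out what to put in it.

These numbers arise in different ways: the reporter reflects expression up to 30 h, while the extract holds whatever both operons jointly delivered by 48 h. Neither tells me when anything started or stopped. Strong ermEp1 derivatives can push first product from half a day to a full day, then sustain production for days. My profiles may compare a finished parent with unfinished derivatives.

Before writing, I need three separate answers.

For timing, I'll follow all five strains in triplicate, measuring each congener and dry biomass at 12 h intervals for four days, or longer until they plateau. Extra samples between 12 and 30 h will narrow the onset window. I'll compare each at its peak.

For strength, I'll calculate (sample activity − promoterless activity) / dry biomass for native and replacement reporters throughout, in our production medium.

For balance, I'll add strains with only one promoter exchanged, since strong plus moderate can beat strong plus strong.

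Support for the lag is slim, and I won't blame late transcription without early RNA measurements.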